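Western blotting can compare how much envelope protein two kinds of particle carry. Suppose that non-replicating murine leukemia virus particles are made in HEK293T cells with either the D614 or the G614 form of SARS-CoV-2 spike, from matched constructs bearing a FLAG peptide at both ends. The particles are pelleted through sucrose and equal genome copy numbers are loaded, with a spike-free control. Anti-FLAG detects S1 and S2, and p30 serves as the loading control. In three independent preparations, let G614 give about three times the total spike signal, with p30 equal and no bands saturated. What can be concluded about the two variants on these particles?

The FLAG peptides do more than provide an epitope. The C-terminal tag can mask the retrieval signal in spike's tail and increase delivery to the surface, where these particles bud. The N-terminal tag passes through the Golgi, where tyrosine sulfation can weaken antibody binding. However, both variants carry identical tags, far from residue 614. To create the result, a tag would have to affect one variant about three times as much as the other, and there is no evident reason for that. Shared effects on trafficking or detection should largely cancel.

The sucrose spin also separates particles from shed S1, and resuspension could release a little more. Total signal therefore reflects both incorporation and S1 retention. If the two subunits were detected equally, even complete S1 loss would only halve the signal, so shedding alone could not explain a threefold difference. Their detection and transfer need not be equal, however, so the bands should be compared separately. Brief, cold, identical handling is unlikely to create most of the difference.

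Pelleting also collects extracellular vesicles, which can carry spike and which the spike-free control would not reveal. These would have to supply much of the signal, and do so preferentially for G614, to overturn the reading. That is possible but unlikely with matched producer cultures. Meanwhile, agreement between genome copies and p30 supports equal particle loading.

The reasonable conclusion is that G614 particles carry more spike protein than D614 particles, about threefold by total FLAG signal, averaged over these preparations. The S2 ratio indicates how much reflects greater incorporation, and the relative S1:S2 ratio indicates how much reflects better S1 retention. The total alone does not establish three times as many functional trimers, or the same difference on authentic coronavirus.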